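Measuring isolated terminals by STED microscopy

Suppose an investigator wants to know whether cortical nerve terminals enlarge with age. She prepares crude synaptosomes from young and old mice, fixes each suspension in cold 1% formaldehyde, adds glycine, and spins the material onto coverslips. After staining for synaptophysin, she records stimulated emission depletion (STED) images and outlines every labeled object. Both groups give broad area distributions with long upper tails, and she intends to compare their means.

Such distributions can arise when several terminals are outlined as one. Formaldehyde clumps suspended synaptosomes even after brief, cold fixation and glycine, probably because its reversible reactions cannot be fully quenched. Sharper optics cannot undo physical attachment, and trimming the upper tail leaves small aggregates while possibly discarding large single terminals.

The remedy is ethylene glycol bis(succinimidyl succinate), or EGS. It forms stable bonds with amines, and its unused reactive groups are permanently inactivated by glycine or water.

First, coat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, wash three times in water, and dry. Take up the synaptosomes in ice-cold PBS, avoiding Tris and other amines that consume EGS, and pass them once through a 27-gauge needle. Dilute fresh 100 mM EGS (45.6 mg/mL in dry DMSO) into the sample to give 2–2.5 mM. After 10 minutes, quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.

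Next, rest the suspension on the coverslips for one hour. The negatively charged particles adhere to the positive coating without centrifugation or crosslinking to the surface. Rinse twice with PBS, permeabilize in 0.05% Triton X-100 for 10 minutes, block, and stain.

Three controls address different errors. Brightfield sizes should match those of an unfixed aliquot at equal density, showing that fixation added no visible clumps. A dilution series identifies a loading at which chance neighbors are rare. Finally, two separately dyed aliquots, mixed before processing, reveal aggregates as particles bearing both colors. This last control is needed because unfixed synaptosomes also aggregate, particularly with pelleting and delays, and dilution does not separate them. Keep spins and waiting to a minimum at both ages.

The evidence for better dispersion is qualitative, and EGS has not been shown to preserve structure better. The investigator should run these controls and validate her antibody before comparing areas.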